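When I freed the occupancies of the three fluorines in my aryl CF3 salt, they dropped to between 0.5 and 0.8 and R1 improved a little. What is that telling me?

Most likely the CF3 is rotationally disordered, which is very common. Some of the fluorine density lies between your three sites, so the refinement lowers their occupancies. A small drop in R1 means little, because you added parameters.

Reset the occupancies to one and inspect the difference map. Peaks between the fluorines, about 1.33 Å from carbon, indicate a second orientation. Put the two sets in PART 1 and PART 2 with occupancies of 21 and −21, apply SADI to the C–F and F···F distances, and add RIGU and SIMU. A remaining ring of density may need a third orientation or colder data.

If there are no such peaks, question the atom types. Your occupancies add up to only about two fluorines, so look at the unrestrained geometry. Two main sites about 1.25 Å from a planar carbon, roughly 125° apart, suggest carboxylate, especially with hydrogen bonds or cation contacts. That can arise from the wrong starting material, or from basic hydrolysis of a CF3 ortho or para to NH or OH. Fluorine NMR and a mass spectrum of a few washed crystals will settle it, as the acid is 24 lighter.

Either way, don't leave the three occupancies independent in the final model, since each orientation must be a complete group.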